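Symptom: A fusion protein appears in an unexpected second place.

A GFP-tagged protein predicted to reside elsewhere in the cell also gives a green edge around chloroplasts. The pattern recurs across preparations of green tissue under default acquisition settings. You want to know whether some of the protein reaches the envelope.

The usual response is to add an envelope marker, but overlap cannot reveal what emits the green light. Chloroplast autofluorescence can trace the same edge, regardless of chlorophyll's red emission peak.

Instead, acquire a green-channel lifetime image and compare the edge with both undisputed GFP and the chloroplast interior. Expect about 2–3 ns from GFP and usually faster decay from autofluorescence. Failing that, use spectral unmixing with GFP and unlabeled chloroplast references. Withhold any envelope claim until one of these measurements finds GFP at the edge.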